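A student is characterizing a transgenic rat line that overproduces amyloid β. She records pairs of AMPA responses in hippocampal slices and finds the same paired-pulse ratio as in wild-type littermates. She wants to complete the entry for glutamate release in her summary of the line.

**What can she enter?**

Release remains unresolved. Equal ratios do not rule out a change, and oligomers can boost release at low concentrations but suppress it at higher ones.

**Which experiment matters most?**

She should image FM1-43 unloading or pHluorin, which avoids relying on receptors. Resting AMPA receptor desensitization might obscure increased release, though this is unreplicated.

**What would support it?**

She can block desensitization with 100 µM cyclothiazide in both genotypes. Because laboratories dispute whether desensitization usually decreases the ratio, she should check the drug's effect against time-matched, drug-free slices.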